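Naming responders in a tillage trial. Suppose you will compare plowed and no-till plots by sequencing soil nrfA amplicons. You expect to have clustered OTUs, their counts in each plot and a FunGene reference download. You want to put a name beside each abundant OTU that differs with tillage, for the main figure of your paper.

**Likely symptom:** With FunGene's plain lineages, many of these OTUs stop at "Bacteria".

**Possible causes:** Organismal labels may conflict with gene clades, or close references may be missing. Which matters is undetermined.

**Remedy:** Cover both from the outset. Assemble nrfA references with established clades, including soil clones, and pad empty ranks. Prefix each rank with the sequence's clade, then classify with mothur's Wang method. Expect far fewer unclassified OTUs, though some will remain. Label the figure with clade and deepest supported taxon, and show clone-only matches as clades without organism names.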